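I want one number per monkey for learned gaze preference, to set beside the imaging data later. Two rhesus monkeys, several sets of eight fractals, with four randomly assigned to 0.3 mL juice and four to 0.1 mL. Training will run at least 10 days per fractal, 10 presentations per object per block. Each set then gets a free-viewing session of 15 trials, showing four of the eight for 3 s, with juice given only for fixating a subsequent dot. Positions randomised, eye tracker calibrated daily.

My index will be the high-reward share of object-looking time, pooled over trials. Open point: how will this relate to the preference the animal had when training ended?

The test shows trained objects without their rewards, so extinction could erode the preference during measurement. Fifteen trials with four objects each give 60 appearances, or about 7.5 per fractal, within 45 seconds of viewing per set. Even one training block a day gives at least 100 rewarded presentations per fractal, and probably several times that with multiple blocks. Training therefore outnumbers test exposures by at least roughly thirteen to one.

To distort the pooled index substantially, values consolidated over ten days would have to fade within about four unrewarded appearances, the midpoint of the test. Gaze biases built by prolonged reward training generally change much more slowly. Juice for the subsequent dot is also independent of which object was viewed, so it teaches no competing preference.

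Three seconds allows roughly ten fixations, enough to inspect all four objects, so looking-time share may be less extreme than first-saccade preference. That affects the scale of the index without implying any loss of learning.

The pooled share should be a fair measure of the preference present when training ended, most likely clearly above the chance level of 0.5, with negligible extinction. Pooled across sets, it is suitable as the one number per monkey.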